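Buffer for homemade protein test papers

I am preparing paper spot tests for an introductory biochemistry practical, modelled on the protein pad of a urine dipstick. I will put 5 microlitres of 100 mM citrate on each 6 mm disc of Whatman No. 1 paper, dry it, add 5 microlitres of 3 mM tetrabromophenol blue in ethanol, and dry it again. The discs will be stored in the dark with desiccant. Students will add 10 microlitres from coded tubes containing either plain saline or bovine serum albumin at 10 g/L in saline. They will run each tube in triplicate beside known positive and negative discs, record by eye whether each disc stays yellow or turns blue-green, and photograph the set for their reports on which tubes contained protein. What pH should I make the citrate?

Tetrabromophenol blue changes from yellow to blue over roughly pH 3 to 4.6. Albumin binds the blue, deprotonated form preferentially, so it pulls the dye towards that colour even when the pH stays fixed. You therefore want the paper at the bottom of the transition, where free dye is still yellow but binding can tip it over. Near pH 4 the saline discs would probably look green already, while near pH 2 you would expect a weaker response to protein.

The main thing that could upset this is the sample overpowering the buffer. Each disc holds 0.5 micromoles of citrate, which gives about 50 mM when wetted with 10 microlitres. Citric acid has its first pKa near 3.1, so it buffers well just where you need it. Plain saline has almost no buffering capacity and should leave the pH about where you set it. The dye is itself an acid, but at 15 nanomoles per disc it is outnumbered more than thirtyfold by citrate.

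The albumin will take up some protons and may raise the pH by a few tenths of a unit. That would only nudge a true positive further towards blue, so it cannot give your students a wrong call. The familiar false positives on dipsticks come from things like strongly alkaline urine and antiseptic residues, which your tubes don't contain. The method's poor response to some other proteins doesn't matter either, since you are using albumin.

Sensitivity should be comfortable. Commercial pads respond to a few tenths of a gram per litre, and your 10 g/L is near the top of their scale. Even if homemade discs are considerably less sensitive or dry a little unevenly, I would expect an obvious difference by eye, particularly with known positives and negatives alongside. Dark, dry storage suits the dye as well.

I'm confident the usual dipstick value is right here. Make the 100 mM citrate pH 3.0, by titrating citric acid with sodium hydroxide before bringing it to volume, and prepare the discs as you describe.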